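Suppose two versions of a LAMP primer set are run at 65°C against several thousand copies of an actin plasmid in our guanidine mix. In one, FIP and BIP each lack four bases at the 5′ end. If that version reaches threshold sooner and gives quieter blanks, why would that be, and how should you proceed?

1. Take the difference seriously. Shortening the F1c and B1c stems below the usual 20-22 nt often improves speed or background.
2. Leave the cause open. Reduced primer misfolding and interaction is one untested possibility, and weaker stem pairing is another.
3. Compare the full-length pair with both stems 5′-trimmed to 18, 16, 14 and 12 nt, because no length suits every set.
4. Watch replicate positives and four blanks per pair for 90 minutes, since background can appear late.
5. Adopt the fastest pair that keeps every blank quiet and detects the input you need.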